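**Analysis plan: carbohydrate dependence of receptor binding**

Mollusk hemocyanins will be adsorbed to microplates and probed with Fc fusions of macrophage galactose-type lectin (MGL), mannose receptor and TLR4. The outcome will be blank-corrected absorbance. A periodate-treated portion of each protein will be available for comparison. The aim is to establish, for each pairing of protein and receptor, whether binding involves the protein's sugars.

Oxidized protein will be analyzed as a chemically modified ligand. On plate-bound keyhole limpet and Fissurella hemocyanins, periodate raises MGL binding while lowering mannose receptor and TLR4 binding. Subtracting those wells as background would therefore give negative "specific binding" for MGL.

**Design.** Every receptor will be tested against native, oxidized and PNGase F-treated protein, coated at equal concentration. Where digestion requires dissociation, a dissociated, undigested sample will be included. Neither treatment will count as sugar-free.

**Primary comparison.** Each treated form will be compared with native protein, receptor by receptor. A rise after oxidation alone will be classed as periodate-specific, and will not be taken as evidence of glycan independence.

**Follow-up.** For any rise, native and oxidized protein will be retested with GalNAc, mannose or EDTA. Inhibition by GalNAc and EDTA, but not mannose, will support sugar recognition without proving that hidden galactose was exposed.

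**Reporting.** We will subtract only the signal from wells without hemocyanin and present all forms side by side for each receptor.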